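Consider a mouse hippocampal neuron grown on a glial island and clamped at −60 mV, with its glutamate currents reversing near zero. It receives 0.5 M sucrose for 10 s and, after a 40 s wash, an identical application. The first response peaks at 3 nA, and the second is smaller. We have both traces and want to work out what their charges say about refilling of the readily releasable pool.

Released transmitter opens a conductance g, but the measured current also passes through the uncompensated access resistance R. Using magnitudes, the nominal driving force V falls to V − IR. Thus I = g(V − IR), or I = V/(1/g + R).

Dividing one response by the other overlooks the fact that sucrose can raise R. Allow for roughly a doubling at this interval, although the figure rests on sparse evidence and needs measuring on your rig.

Suppose the pool refills completely, so that peak g is unchanged, while R grows by ΔR. Then V/I₂ = V/I₁ + ΔR, which gives:

I₂/I₁ = 1/(1 + I₁ΔR/V).

If our neuron went from 6 to 12 MΩ, I₁ΔR would be 18 mV and the peak ratio would be 0.77, with no vesicles missing. Charge usually suffers less, because most of it flows below the peak.

The current without any voltage error would be gV. Rearranging the first equation gives:

gV = I/(1 − IR/V).

The procedure follows from these relations.

1. Obtain a separate access resistance for each application. Hyperpolarize by 5 mV about 100 ms beforehand, and divide 5 mV by the peak capacitive current.
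2. Decide exclusion limits in advance, and use compensation if it is stable. Tabulate both resistances and their ratio by group.
3. Compute IR from the uncompensated portion. Where it is appreciable relative to V, convert every sample to gV, then remove the steady state and integrate. This only tests sensitivity, since it assumes a linear conductance, clamped dendrites and constant R within a pulse.
4. Plot recovery against I₁ΔR. If it slopes downward, see whether partial block with a slowly dissociating antagonist lifts the ratio.
5. Compare identically recorded groups with similar ΔR, remembering that bigger currents are penalized more.

The result is relative recovery of sucrose-evoked charge at 40 s. An absolute fraction would further require that the pool was fully emptied and that receptors had recovered from desensitization.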